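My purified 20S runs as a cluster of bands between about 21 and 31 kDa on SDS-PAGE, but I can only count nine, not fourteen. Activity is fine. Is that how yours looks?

Nine bands between 21 and 31 kDa is normal for purified 20S. Several of the fourteen subunits are so close in size that they run together, which is why some bands look darker than others.

With good activity and no substantial bands elsewhere, I would go ahead and use it. Keep the gel image as a reference for later batches.

For better separation, try 2 to 5 µg on a long 12.5 to 15% gel, although even that is unlikely to resolve all fourteen. If you need to account for every subunit, LC-MS/MS of a tryptic digest is simplest, and it will also reveal any immunoproteasome subunits.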